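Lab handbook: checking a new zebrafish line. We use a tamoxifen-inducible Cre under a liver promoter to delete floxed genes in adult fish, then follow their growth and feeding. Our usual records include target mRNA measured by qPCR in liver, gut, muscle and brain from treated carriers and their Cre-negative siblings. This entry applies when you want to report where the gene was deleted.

1. Before choosing PCR tissues, induce a fluorescent reporter cross on your experimental schedule and survey whole fish. Even long dissection lists miss unexpected sites. In mice, limited evidence shows Ucp1-CreERT2 recombining in a few choroid plexus cells despite unchanged target mRNA in hypothalamus, striatum and peripheral organs other than brown fat.
2. Include Cre-negative and uninduced fish to reveal background and leakiness.
3. Test each fluorescent site separately for your deleted allele, because reporters can recombine more readily.
4. Name those sites when reporting specificity, so readers can weigh other explanations.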